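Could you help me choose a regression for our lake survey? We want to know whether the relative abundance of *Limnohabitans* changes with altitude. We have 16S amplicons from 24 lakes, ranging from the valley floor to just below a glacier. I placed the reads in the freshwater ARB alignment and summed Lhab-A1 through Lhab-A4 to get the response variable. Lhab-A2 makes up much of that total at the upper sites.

Your upper sites depend on Lhab-A2, a label that appears to cover both true *Limnohabitans* (LimD) and *Polaromonas* relatives known mostly from snow, ice and arctic streams. Counting both could create or hide an altitude trend. Either can inhabit mountain lakes, and how often the label misleads is unknown.

Rebuild the response variable first. Export references spanning your tribes, and add near-full-length cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbouring genera. Then strip the gaps and realign everything with your variants in MAFFT, since small errors in the database alignment can shift such close groups.

Build maximum likelihood and Bayesian trees under a model selected from the data. Repeat with the original alignment and with all sequences cut to your amplicon. Where covered, check the R-BT065 and Rho-BAL47 probe targets: LimD has both, and the *Polaromonas* relatives have neither.

Sum only variants that remain supported within *Limnohabitans* across lengths after realignment and whose available signatures agree. Keep the uncertain ones, including Lhab-A4, separate, and fit your regression with and without them.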